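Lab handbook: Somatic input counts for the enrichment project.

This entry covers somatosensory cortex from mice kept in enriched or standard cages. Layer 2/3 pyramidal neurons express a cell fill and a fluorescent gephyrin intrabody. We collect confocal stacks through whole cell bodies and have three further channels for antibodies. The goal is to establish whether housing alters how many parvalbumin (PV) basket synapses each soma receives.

1. Stain PV, VGAT and GABA-A receptor α1. The intrabody cannot define synapses, because roughly 20–35% of genuine somatic inhibitory synapses lack detectable gephyrin, and housing might alter gephyrin alone.
2. Outline touching PV/VGAT boutons with the intrabody hidden, so that it cannot steer selection. Try several size cutoffs, because gephyrin-negative boutons are smaller.
3. Require α1 between bouton and soma, because touch alone admits boutons serving neighbours. Derive the distance limit from shifted-channel controls, as this confocal criterion needs validation.
4. Score the intrabody in all planes of each contact, so that faint puncta are not overlooked. Around 60% of appositions may be negative, so do not lower thresholds to force agreement.
5. Log appositions, receptor-confirmed synapses and the gephyrin-positive fraction for every cell and animal. The fraction varies, which rules out a standard multiplier.
6. Check for strong dendritic signal at equal depth, and examine some negative contacts by array tomography. The evidence is slim and other groups report mixed results, so our preparation needs its own check.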